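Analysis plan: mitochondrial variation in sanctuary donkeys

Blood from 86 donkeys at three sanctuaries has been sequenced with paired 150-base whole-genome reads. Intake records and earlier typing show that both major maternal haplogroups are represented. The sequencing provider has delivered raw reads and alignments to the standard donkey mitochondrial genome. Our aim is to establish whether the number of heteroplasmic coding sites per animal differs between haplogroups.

The primary comparison will score each donkey against a reference from its own haplogroup. The delivered alignments are expected to overstate heteroplasmy in the more distant haplogroup despite strict filtering, so they will serve only to assign animals on a coding-region tree. No animal will yet be removed for mixed sites.

For each haplogroup, we will select a complete, near-root sequence free of gaps, nonsense variants, excess private mutations and clustered reversions. All animals will be mapped to each separately. Calls will use deduplicated, properly paired primary alignments, mapping quality above 30, and minimums of 20 for base quality, five for depth and 0.15 for minor allele fraction.

Because the size of the bias depends on the pipeline, we will measure it with paired rank tests of mixed and missing counts between references within each haplogroup.

Matched counts will then be compared between haplogroups, before and after excluding values above Q3 + 1.5 × IQR. Limits will be pooled only where distributions agree. Remaining calls will be described as apparent heteroplasmy, since nuclear copies and contamination remain possible.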